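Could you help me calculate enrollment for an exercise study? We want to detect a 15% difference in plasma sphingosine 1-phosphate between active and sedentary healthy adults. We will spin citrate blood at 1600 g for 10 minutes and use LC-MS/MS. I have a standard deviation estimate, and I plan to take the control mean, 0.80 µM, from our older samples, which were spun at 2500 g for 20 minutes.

Settle the control mean first, because it determines the absolute difference you need to detect.

You might expect your gentler spin to leave more platelets and raise S1P. Yet 1000–2000 g for 10 minutes can remove most platelets, while 20 minutes at 2000 g or above can lift S1P slightly, possibly through leakage from packed erythrocytes. Your borrowed mean could be too high. Laboratories have had mixed results, so build a local check into the plan.

1. Spin pilot blood immediately under each protocol and count residual platelets. Identical settings clear them unequally in different labs, for unknown reasons. If many remain, re-spin the separated plasma at 15,000 g for 10 minutes before freezing, and retain that step in the study.
2. Only when counts show that both preparations are platelet-poor, pencil in 0.80 × 0.9 = 0.72 µM. That multiplier is a provisional guess.
3. Replace it by dividing each pilot donor's fresh blood between the old and final protocols. Compute F = exp(mean(ln(new/old))) with a confidence interval. Your control mean becomes 0.80 × F.
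4. Make sure both datasets treat the nominal 10% citrate dilution alike.
5. If possible, measure apolipoprotein M. Its Spearman correlation with S1P should be around 0.6 in healthy people. High S1P with weak correlation suggests platelets or clotting, but good correlation cannot exclude a hard-spin increase.
6. With methanol precipitation, use co-eluting deuterated S1P and calibrators in fatty-acid-free albumin.

For 80% power at a two-sided 5% level, enroll approximately n = 15.7 × (SD/difference)² per group, where difference = 0.15 × 0.80 × F. If F is 0.9 and your SD stays fixed, you need about a quarter more participants. Repeat the calculation at both confidence limits before budgeting.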